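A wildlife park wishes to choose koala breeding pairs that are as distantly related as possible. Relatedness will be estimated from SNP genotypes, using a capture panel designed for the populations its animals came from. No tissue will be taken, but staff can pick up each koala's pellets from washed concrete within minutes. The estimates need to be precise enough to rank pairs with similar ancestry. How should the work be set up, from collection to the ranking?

Pairwise relatedness draws on loci called in both animals. If each sample lacks a fraction m, and gaps fall independently, the shared fraction is (1 − m)².

Pellets frozen untreated and then shaved have m near two thirds, leaving about a ninth shared. Fresh pellets washed before freezing have m near a sixth, leaving about seven tenths. Gaps often coincide, so this calculation is only a guide, but collection clearly governs how much evidence supports the ranking.

Therefore, within two hours of defecation, invert each intact pellet 10 times in a 5 mL tube containing 800 µL of PowerFecal Pro CD1 buffer. Withdraw the pellet and freeze the wash immediately at −20°C. Within a month, run the liquid through the kit from its first step, with one hour at 65°C and a seven-minute vortex at maximum speed. Elute in 100 µL and concentrate to 50 µL.

Wash genotypes are usually very accurate, though slight evidence suggests that a well-called sample can still be substantially wrong. Confirm each against a second pellet, then rank pairs using the confirmed genotypes.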